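Picture two slices of tooth enamel in a rich mineral bath, one coated with a peptide that lines up new crystals. Both emerge with a disorderly crust, probably because mineral precipitates regardless of the surface. You would dismiss a coating that works in a gentler medium.

Now picture a cell being enlarged in a swelling gel. It must be chemically tethered first, but tether it for hours and its centrioles expand too little, probably from overfixation. You would report them smaller than they are.

Both times, the effect of excess gets mistaken for a property of the specimen.

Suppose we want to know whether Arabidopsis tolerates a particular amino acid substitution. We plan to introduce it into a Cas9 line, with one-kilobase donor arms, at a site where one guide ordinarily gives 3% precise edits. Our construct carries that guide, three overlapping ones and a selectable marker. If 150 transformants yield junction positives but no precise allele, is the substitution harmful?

Notice that we have intensified the treatment too. The guides are our rich bath, and the substitution is what we would wrongly blame. Expecting four or five events assumes that four cassettes perform like one.

They may not. Added to an efficient guide, further cassettes can slash precise yield severalfold, with no more cutting and plenty of junction positives. Nobody has proved why, and labs' results vary, so check it. Use one cassette, run a harmless silent edit with both designs, and count only correct full-length alleles amplified from outside both arms.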